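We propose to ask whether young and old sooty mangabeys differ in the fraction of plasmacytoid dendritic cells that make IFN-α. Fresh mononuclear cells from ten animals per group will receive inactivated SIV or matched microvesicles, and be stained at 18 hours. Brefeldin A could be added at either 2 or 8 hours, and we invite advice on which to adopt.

Review. Stimulation by cellular debris in the virus preparation is the familiar objection, but the microvesicle control covers it.

The choice matters because it sets how long a response can run unrecorded, and whatever finishes in that time goes uncounted. Anaplasma counts suffer likewise: the bacteria's compartments empty before the next-day reading unless a drug stops release first. Here, cells would secrete their IFN-α before the later block. Both age groups could sink towards background, concealing a real difference.

I recommend the first option. Mangabey induction is already strong at 2 hours and is shorter-lived than in rhesus macaques. Add brefeldin A at 10 µg/mL at that point and retain the 18-hour harvest. Isolate every sample immediately, with equal handling times for both groups, because a few hours' delay may sharply reduce the response.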